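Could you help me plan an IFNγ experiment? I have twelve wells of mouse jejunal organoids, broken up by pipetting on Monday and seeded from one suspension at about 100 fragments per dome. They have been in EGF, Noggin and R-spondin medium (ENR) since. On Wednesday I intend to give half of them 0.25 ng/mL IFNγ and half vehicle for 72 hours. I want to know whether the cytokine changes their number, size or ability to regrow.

Your schedule works, and a direct comparison with vehicle will answer the question.

Timing distorts this assay when IFNγ reaches fragments within minutes of mechanical disruption. Freshly injured tissue can fail to establish at a dose it would otherwise tolerate, and that loss looks like growth inhibition. At 0.25 ng/mL, the extra sensitivity is gone after about 90 minutes. Your cultures will have spent Monday to Wednesday in plain ENR, so they need no further rest.

1. On Wednesday, image each dome and count its viable organoids. Assign six wells to each group, balancing starting counts and plate positions.
2. Replace the medium with 500 µL of ENR containing either 0.25 ng/mL IFNγ or matched vehicle.
3. Refresh both media on Friday.
4. On Saturday, return all wells to plain ENR. Your three days of exposure fall short of the five days that can deplete Lgr5-positive stem cells.
5. On Sunday, which is day 6, count viable organoids and measure their areas. Summarize each well separately. Number mainly tells you about survival, while area tells you about growth.
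6. On Monday, passage every well at the same split ratio, and count again on Thursday. Divide the treated count by the vehicle count to obtain relative growth.
7. Repeat with independent cultures, since these twelve wells share one suspension.

Read the outcome in the ordinary way. A ratio reproducibly below one means that treatment reduced the capacity of established organoids to regrow, and a ratio above one means that it increased it. A value near one would be unsurprising, because this low dose may leave counts unchanged in complete ENR.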